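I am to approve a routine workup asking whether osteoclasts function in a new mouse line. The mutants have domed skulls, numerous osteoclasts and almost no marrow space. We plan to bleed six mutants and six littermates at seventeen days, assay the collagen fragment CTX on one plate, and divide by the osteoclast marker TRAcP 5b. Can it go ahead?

Plate variation needn't worry me, since everything runs together.

But I'm comparing a score across groups that differ in its other inputs, and those can create or erase an effect. I remember that antibody-coating scores for gut bacteria can shift with unequal sequencing depth, for uncertain reasons, even after the obvious correction.

My extra input is probably the enlarged osteoclast population. CTX can be high when those cells hardly resorb, and my correction could fail too, since one defect might impair both resorption and TRAP secretion. I could declare broken cells healthy.

So this line, like every other, needs a direct assay. With so little marrow, I'll take spleens from both groups at the bleed and seed a million cells per well with 25 ng/ml M-CSF and 50 ng/ml RANKL. I'll allow seven days on mineral, longer on bone, and base my call on resorbed area per osteoclast.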